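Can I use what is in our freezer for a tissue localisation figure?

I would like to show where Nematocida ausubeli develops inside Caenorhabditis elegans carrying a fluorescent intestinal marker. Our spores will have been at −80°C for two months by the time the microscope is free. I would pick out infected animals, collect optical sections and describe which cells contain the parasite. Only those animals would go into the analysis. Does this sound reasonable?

Best answer: Yes, go ahead. The deciding detail is that you will analyse only animals in which you can see the parasite.

The time to worry about frozen stock is when someone wants to say that a species cannot be infected. A month in a −80°C freezer can leave N. ausubeli infecting essentially every C. elegans but no Oscheius tipulae, a marginal host for fresh spores. For that sort of claim, you would want a fresh preparation and the least susceptible known host alongside. Your figure draws no conclusion from uninfected worms, and stored spores generally serve well in a permissive host like yours.

Here is how I would run it.

1. Grow a clean culture of the marker strain, timed to give L4s or young adults three days before your microscope booking.
2. Thaw and count the spores. For each 6 cm plate of 20 worms, add 5 million in 100 µl of water. Make a spare plate or two so that you have a choice of specimens.
3. Give a matching plate water alone. Those worms will help you recognise gut granules and background fluorescence.
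4. Leave the plates at 23°C for 72 hours, then screen for meronts and spores. Keep some until 120 hours in case you need more advanced infections.
5. Mount the infected worms and collect stacks in both transmitted light and the marker channel, covering the whole depth of each animal.
6. Locate the parasite relative to the marked cells. Spores in the lumen may simply have been eaten, so base the description on stages inside cells, seen in several worms.
7. State the strain, dose, timing and spore storage in your methods, and explain that animals were selected for visible infection.

An infection started by a thawed spore is a real infection. Book the microscope and use the stock you have.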